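With a heavily glycosylated antigen such as an HIV-1 Env trimer, the antibody column used for purification can shift binding at epitopes far from its own. The preparations can all look fully native by negative-stain electron microscopy, so treating them as interchangeable risks confounding antigenicity or immunization comparisons.

In CZA97.012 SOSIP.664, trimer purified with the apex antibody PGT145 binds less fusion-peptide antibody than trimer purified with PGT151 or 2G12. On thinner evidence, it also binds less VRC01 at the CD4 site, less PGT121 at the V3 glycan and more 3BC315 on gp41. These directions shouldn't be assumed for other strains or column antibodies, and binding shifts need not carry over to virus neutralization.

A column that recovers only part of a mixed population selects whole molecules, so any feature correlated with capture can shift. With this trimer, different columns recover populations whose glycans differ even at distant sites. Those glycans may cause the binding shifts, but a column might instead select or induce a long-lived conformation.

For any similar antigen, keep the column constant within comparisons. Before changing it, split a small harvest between the columns, keeping elution and size exclusion identical. Titrate the antibodies you need, plus both column antibodies, in a replicated tag-capture ELISA at equal loading. Confirm differences with a second harvest and surface plasmon resonance (SPR).

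To compare Env preparations by SPR, elute each column with 3 M MgCl2 and run size exclusion. Capture about 250 RU of trimer by its His tag and inject IgG against each epitope cluster at 500 nM, allowing 300 s for association and 600 s for dissociation. This reveals differences in binding level and dissociation that microscopy misses, but it takes extra material and does not remove the bias. To compare glycans, use site-specific LC-MS on about 50 μg of trimer, because individual sites can run opposite to the global profile. A glycosidase-based method can give the glycan class at some sites that intact-glycopeptide analysis misses.

Size exclusion and microscopy remain appropriate for confirming overall shape, and aliquots of one lot can be compared directly. Selection is also no concern when both columns recover essentially all of the same population undamaged.

If binding matches across your panel, choose the column on yield and cost. If it differs and you need broad coverage, first try a less selective column such as 2G12 followed by size exclusion, or mix preparations, although 2G12 also enriches its own epitope and an immunization benefit isn't established for either option. Otherwise, choose the column that best preserves the epitopes you need.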